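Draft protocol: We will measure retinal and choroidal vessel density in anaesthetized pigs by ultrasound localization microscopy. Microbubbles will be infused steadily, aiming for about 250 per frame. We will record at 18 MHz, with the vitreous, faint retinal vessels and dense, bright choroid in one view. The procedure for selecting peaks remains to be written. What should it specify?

Comments: One acceptance rule will have to serve two populations of very different strength. A rule suited to the conspicuous population tends to make the other seem rare. In mammary cultures, for instance, scoring only visible organoids makes progenitors with small clones seem scarcer than they are.

A quota based on 250 bubbles could similarly understate retinal density. In rabbits, even a cap above the expected count can remove the retina, probably because clutter and noise outcompete dim bubbles. Pigs need their own check, so specify these steps:

1. If any trial reconstruction uses a cap, repeat it uncapped before blaming anatomy, flow or acquisition. Coherent vessels appearing above the vitreous background would show a processing loss.
2. Take no densities from that diagnostic, because it admits false localizations.
3. For measurement, register frames, remove clutter by singular value decomposition, starting with 800-frame blocks, and subtract the vitreous intensity's standard deviation.
4. Localize with no routinely reached cap, retain tracks lasting at least 10 frames, and verify a nearly empty vitreous.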